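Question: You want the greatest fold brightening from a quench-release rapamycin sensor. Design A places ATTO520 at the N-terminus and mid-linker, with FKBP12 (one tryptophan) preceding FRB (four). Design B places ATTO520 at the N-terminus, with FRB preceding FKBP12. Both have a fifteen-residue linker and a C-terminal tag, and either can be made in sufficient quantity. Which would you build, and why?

Model answer: The designs differ in what lies near each fluorophore, and therefore in how the resting signal is suppressed. In any sensor of this type, suppression is worth having only to the extent that the analyte ends it. A very dark molecule that remains dark is a poor reporter.

Design A offers dye–dye quenching, which benefits some antibody sensors. Rapamycin binding, however, need not separate these dyes. The linker label lowers the response, possibly because their interaction continues in the complex. A also puts the terminal dye beside just one tryptophan, probably reducing the contact quenching that binding can relieve. Choosing it would sacrifice contrast, however much protein was available.

Build B, following the starting rule for ligand-bridged pairs: use one N-terminal dye, with the more tryptophan-rich domain immediately after it. Separate the dye tag from FRB by about eight flexible residues, and purify through the C-terminal tag. Compare 0.5 nM sensor with and without 1 µM rapamycin, using a solvent control, and anticipate an increase of about 1.5-fold.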